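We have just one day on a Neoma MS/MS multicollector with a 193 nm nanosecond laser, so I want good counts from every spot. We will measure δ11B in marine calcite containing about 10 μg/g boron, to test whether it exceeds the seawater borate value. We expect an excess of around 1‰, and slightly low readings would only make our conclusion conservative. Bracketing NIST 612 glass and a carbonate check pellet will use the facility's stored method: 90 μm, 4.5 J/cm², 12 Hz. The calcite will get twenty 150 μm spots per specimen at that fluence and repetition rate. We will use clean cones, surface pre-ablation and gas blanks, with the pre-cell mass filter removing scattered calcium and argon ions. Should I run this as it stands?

The usual concern with boron in calcite is scattered calcium and argon ions raising the baseline near mass 10 and lowering δ11B. The pre-cell filter addresses that, while clean cones, pre-ablation and gas blanks cover contamination and background. Glass and carbonate ablate differently, but the pellet tests that calibration, at least at 90 μm.

The larger spot needs closer attention. At the same fluence and repetition rate, 150 μm delivers about 2.8 times as much boron, but also 2.8 times as much calcium carbonate. That extra load can alter plasma conditions and ion extraction, shifting mass bias before the ions reach the filter. Bracketing corrects only the bias shared with the glass, and the pellet could read perfectly at 90 μm while every specimen was offset. Twenty spots would simply make that offset more precise.

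Would the error be conservative? The expectation of low readings fits the scattered-ion interference, which has been removed. A loading bias depends on tuning, and nothing stated establishes its sign. A shift of just 0.1% in the ratio equals the whole expected excess, so it could either create or erase the result.

The cost of smaller spots is more manageable. At 90 μm, counting error rises about 1.7-fold, or the error rises up to 2.8-fold if amplifier noise dominates. Even if single spots scattered by 1‰, twenty would give a standard error near 0.22‰, before calibration uncertainty, which is still useful against a 1‰ excess.

I would therefore not run it as it stands. Ablate the calcite with the same 90 μm method as the glass and pellet, keep the twenty spots, and carry the pellet's measured accuracy into the uncertainty on the excess.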